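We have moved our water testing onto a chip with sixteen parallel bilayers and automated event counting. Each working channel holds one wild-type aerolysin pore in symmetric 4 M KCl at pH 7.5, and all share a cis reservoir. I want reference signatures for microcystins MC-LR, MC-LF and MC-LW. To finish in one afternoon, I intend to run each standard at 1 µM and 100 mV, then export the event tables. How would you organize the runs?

Lower the concentrations first. Each channel still contains aerolysin, which catches microcystins readily and can retain them for hundreds of milliseconds. At 1 µM you risk two-level blockades that do not release, and the shared reservoir exposes every pore at once. Your counter could report an occupied channel as merely quiet.

1. Run the standards separately, with MC-LR and MC-LF at 50 nM and MC-LW at no more than 25 nM. Even 50 nM can be too much for MC-LW.
2. Apply 160 mV throughout. At 100 mV, MC-LF and MC-LW stay too long to give enough events.
3. View each channel's raw current before exporting. If blockades step or stick, dilute and verify the voltage. If they have one level and clear, just extend the run, even below one event per second.
4. Gather over 500 events per congener from at least three pores. Fit Gaussians to the percentage drop from each channel's own open current.

These loadings rest on limited evidence, so check them on your chip by halving the concentration. Events should become rarer while keeping their shape.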